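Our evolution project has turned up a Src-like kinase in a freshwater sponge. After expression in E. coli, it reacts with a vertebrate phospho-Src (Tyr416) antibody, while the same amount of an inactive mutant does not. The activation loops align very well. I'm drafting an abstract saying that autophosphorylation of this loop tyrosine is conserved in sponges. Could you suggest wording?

That draft would claim a position you haven't identified. Your inactive mutant lacks every autophosphorylation, so binding to other phosphotyrosines would look identical. Good alignments can mislead: anti-phospho-HIPK2 (Tyr361) recognizes bacterially produced DYRK1A even without the matching Tyr321.

Write "the sponge kinase autophosphorylates on tyrosine." Your antibody's specificity here is untested, so change the loop tyrosine to phenylalanine and run all three proteins together. Name the site only if that mutant loses the phospho-Src band yet still stains for general phosphotyrosine. Otherwise, locate the phosphate by tandem mass spectrometry.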